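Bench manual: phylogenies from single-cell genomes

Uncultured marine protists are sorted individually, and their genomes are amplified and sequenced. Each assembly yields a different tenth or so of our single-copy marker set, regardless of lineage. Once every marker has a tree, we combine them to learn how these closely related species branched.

1. Count absent species per marker and inspect their distribution, because both govern the choice. Here about 90% are missing, scattered throughout. Clade-restricted markers would favor support-weighted ASTRID.
2. Do not default to hybrid weighted ASTRAL. Its advantage at 20–60% missing can reverse near 80%.
3. Run Asteroid, unweighted ASTER and ASTRAL-III on the original trees. Asteroid is usually the best of the three.
4. Feed Asteroid's splits into ASTRAL-III's search, which can otherwise falter beyond 90%.
5. Mark disputed clades, since evidence for these cutoffs is thin.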